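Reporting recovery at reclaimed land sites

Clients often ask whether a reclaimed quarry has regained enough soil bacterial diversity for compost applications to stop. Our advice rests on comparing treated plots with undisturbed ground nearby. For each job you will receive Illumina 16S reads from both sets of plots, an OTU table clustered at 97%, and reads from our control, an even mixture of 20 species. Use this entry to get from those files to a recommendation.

1. Make sure PhiX and other non-16S reads were taken out before clustering and chimera screening. Otherwise they may be counted as soil organisms.

2. Delete OTUs seen only once or twice across the job, then set a provisional minimum of total reads × 0.00005. For four million reads, that is 200. This customary starting point clears much of the noise.

3. **Never push the minimum up just to get 20 OTUs in the control.** Control species are common enough to withstand heavy trimming, but much of soil's diversity is rare. Cutting it away can make undisturbed ground look as poor as the quarry, and we could declare recovery too soon.

4. Mask the plot labels and list the surviving OTUs per soil and control at several minima above and below the default. Reduce it if plausible OTUs that thrive in a few plots are lost. Large jobs need particular care, because among N equally deep samples, an OTU found in only one must make up N × 0.005% of it.

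5. Identify all 20 control species, then compare the remaining sequences with the references, section by section. Mixed parentage reveals chimeras that the software missed. Sequences shared with other libraries suggest contamination.

6. **If the control still has several times too many OTUs, investigate contamination and switch pipeline for the whole job.** QIIME 1 uclust can leave artefacts by the hundred and inflates real samples too. UPARSE, mothur and denoisers are usually much cleaner.

7. Estimate leakage from foreign reads in the control, and distrust trace detections. Reads spilling from an abundant OTU pass any whole-table filter.

8. Rarefy to equal depth and compare plots at each minimum, using only data with matching primers, platform and processing. True soil richness is unknown, so we cannot say exactly how many real taxa were lost. If the verdict changes with the minimum, tell the client that recovery is unresolved.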